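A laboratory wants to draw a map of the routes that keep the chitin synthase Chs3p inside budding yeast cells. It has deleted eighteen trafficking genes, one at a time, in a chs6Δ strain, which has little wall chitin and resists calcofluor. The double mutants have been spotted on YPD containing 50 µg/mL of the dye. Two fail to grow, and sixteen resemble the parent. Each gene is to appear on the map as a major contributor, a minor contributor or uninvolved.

The map depends on what growth on a plate can tell us, so start there.

Calcofluor binds chitin and inhibits cells that have enough of it. Picture a threshold T, and let a strain's chitin be C. Inhibition becomes visible when C exceeds T. A minor contributor's deletion raises C only slightly, so it can remain below T and look identical to chs6Δ. The sixteen resistant strains therefore cannot yet be called uninvolved.

We can either lower T or raise C. More dye lowers T, but trafficking mutants have other defects, and YPD with 100 µg/mL can inhibit them without any gain in chitin. That would put false routes on the map. Cells reportedly make more chitin on synthetic medium, which may raise C enough at a moderate dose. It follows that the medium should change first.

1. Sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL.
2. Cool, then add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, to prevent dye precipitation. Add calcofluor to 50 µg/mL, and pour dye-free plates too.
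3. Pilot wild type, chs6Δ, chs6Δ apl2Δ (strong), chs6Δ apl6Δ (weak) and chs6Δ apl1Δ (nonspecific). Take the lowest dose that distinguishes weak from parent while sparing the nonspecific control. The supporting evidence is narrow, so this calibration matters.
4. Spot tenfold dilutions of all strains, grow at 30°C, and score on days two and three. Keep those with reproducible, dye-dependent inhibition beyond the parent's.
5. For candidates and doubtful negatives, extract 35–50 mg of cells in 6% KOH at 95°C for 90 minutes. Wash, then digest with chitinase at pH 6.0 and 37°C for 18 hours.
6. Read the borate and dimethylaminobenzaldehyde reaction at 570 nm against 0–2 mM N-acetylglucosamine. Then C in nmol/mg = mM × digest µL ÷ cell mg. Normalize to wild type and compare with chs6Δ in independent experiments.

Rank genes by confirmed chitin gain, and check surface Chs3p by fractionation before drawing a route.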